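Certain neurons that a fruit fly needs for moulting can glow green when they should be dark. They carry a repressor, Gal80, meant to stop the activator Gal4 from switching on a fluorescent marker. Some expression gets through, probably because those cells make too little repressor.

So supplying a blocker doesn't guarantee a block. You have to look where and when it matters.

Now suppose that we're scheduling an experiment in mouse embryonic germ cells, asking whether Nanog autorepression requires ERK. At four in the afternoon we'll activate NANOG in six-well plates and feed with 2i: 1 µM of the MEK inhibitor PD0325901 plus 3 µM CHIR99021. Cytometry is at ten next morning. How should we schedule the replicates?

Every replicate would rest on an unverified block. PD is our Gal80, ERK our Gal4, and a leak could give us beautifully reproducible, false independence.

The fly's gap is in particular cells, whereas ours may be at particular hours. In mouse embryonic stem cells, CHIR can bring phosphorylated ERK back after about eight hours. That's midnight for us. PD alone in serum/LIF can keep it down and eliminate the autorepression that survives 2i.

Labs disagree on this, and for germ cells we can only suspect it. So first book phosphorylated and total ERK blots spanning 24 hours in both media, after two passages of adaptation. If PD alone holds, run three biological replicates there, each with an uninduced partner.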